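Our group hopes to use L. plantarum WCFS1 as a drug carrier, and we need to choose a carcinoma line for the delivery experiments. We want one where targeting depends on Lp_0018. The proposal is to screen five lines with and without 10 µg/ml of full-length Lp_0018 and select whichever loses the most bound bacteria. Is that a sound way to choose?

No, because you should expect the treated wells to gain bacteria. Full-length Lp_0018 acts as a connector between WCFS1 and carcinoma cells, and that concentration raises attachment something like ten- to thirtyfold. You would be selecting a model on the strength of links that you had supplied yourselves.

Screen with the substrate-binding domain instead. Lacking the N-terminal region, it cannot bind the bacteria and causes no gain. Make sure your preparation stains host cells but not WCFS1. On every line, include domain, full-length and albumin treatments at 10 µg/ml apiece. Allow labeled bacteria, at an OD600 of about 0.5, an hour to attach, then wash three times with phosphate-buffered saline.

Score the loss with the domain relative to albumin. Between a quarter and two thirds is typical, and zero is possible. An unresponsive line might respond to a higher dose. The loss most plausibly reflects occupation of native Lp_0018 sites, which other adhesins could also use. Take forward the line with the clearest reproducible loss, and check it with deletion and complemented strains if you can.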